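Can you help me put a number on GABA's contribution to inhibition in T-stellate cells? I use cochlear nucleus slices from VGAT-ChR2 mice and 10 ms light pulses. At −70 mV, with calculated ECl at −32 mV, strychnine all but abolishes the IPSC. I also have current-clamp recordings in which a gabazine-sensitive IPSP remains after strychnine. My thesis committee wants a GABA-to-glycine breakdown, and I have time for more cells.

Spend those cells on measuring each component across voltages, because neither existing dataset gives a conductance share. IPSPs add nonlinearly. Your IPSCs, meanwhile, may have very unequal driving forces: the GABA-A reversal can lie 10–15 mV below the glycine reversal and roughly 30 mV below calculated ECl. That would put it close to −70 mV and could shrink the apparent GABA/glycine ratio about threefold.

1. Patch with a caesium solution plus QX-314. Present 800 ms commands between −105 and +15 mV, shuffled and 10 mV apart, and flash at 600 ms. Collect four sets, leaving 10 seconds between sweeps.
2. Keep the same cell for a full series in strychnine, then add gabazine and repeat to verify that nothing remains.
3. Remove lingering voltage-gated current by subtracting a cubic fitted around the response, leaving about 100 ms out of the fit.
4. Measure the average current 4–20 ms after the light comes on.
5. Assign each point its actual voltage: command − junction potential − total current × uncompensated series resistance. Strychnine changes the total current, so identical commands need not produce identical voltages.
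6. Spline the control and strychnine relations. The latter is GABA, and their difference along the corrected axis is glycine.
7. Note both reversals, take both slopes at −60 mV as the conductances, and give your committee g_GABA/(g_GABA + g_gly) cell by cell.

As a check, calculate the current ratio at a corrected voltage of +10 to +40 mV, extending the steps if necessary. With reversals displaced this way, expect it to exceed the conductance ratio by up to about a quarter.

Specify your 10 ms pulse and analysis window, since longer illumination favours the more sustained GABA response. Mention that somatic recordings can miss some dendritic conductance. Published results on the reversal difference are mixed, so let your measured reversals decide whether the older current ratios are usable.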